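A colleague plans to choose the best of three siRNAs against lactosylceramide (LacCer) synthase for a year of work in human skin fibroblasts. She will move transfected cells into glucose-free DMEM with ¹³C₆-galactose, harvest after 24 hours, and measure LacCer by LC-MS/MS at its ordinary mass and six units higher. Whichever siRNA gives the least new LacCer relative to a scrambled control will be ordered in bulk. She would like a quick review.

The ranking would rest on a minority of the product. These cells put two labeled hexoses into most of their labeled LacCer and GM3, even with 25 mM glucose present. A method that stops at M+6 therefore sees less than a third of those labeled molecules.

The most important change is to the acquisition list. For LacCer and GM3, add both 6.02 and 12.04 to the singly charged precursor m/z. For Gb3, add 6.02, 12.04 and 18.06. GM3 and Gb3 belong in the assay because they are made from LacCer, so they too have passed through the enzyme she is silencing.

I would also drop the glucose-free medium. It looks like a way to keep the tracer undiluted, but it may cost her much of the labeling, although the size of that loss is unsettled. She should use ordinary 25 mM glucose DMEM with 2.5 mM tracer.

She should then total all the labeled forms of the three lipids per milligram of protein, and order the siRNA that lowers this total most against the scrambled control harvested alongside it.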